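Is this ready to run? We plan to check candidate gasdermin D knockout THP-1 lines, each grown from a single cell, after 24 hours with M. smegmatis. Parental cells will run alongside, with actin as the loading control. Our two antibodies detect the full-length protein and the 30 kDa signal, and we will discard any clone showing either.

Mixed populations are the common worry, but single-cell cloning addresses that.

You are reading a size window that can hold more than one species, which matters whenever the total is attributed to just one. Infected THP-1 cells can give two gasdermin D bands there, both recognised by two antibodies, with only the upper matching the pore-forming fragment. Measuring activation would therefore require an LPS plus nigericin reference.

Your decision is the same for either fragment, however, since each shows that the clone still makes gasdermin D. The parental lane may well contain both, and merging them cannot turn presence into absence. Run it as planned, and keep clones that lack both signals when actin and the parental bands are clear.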